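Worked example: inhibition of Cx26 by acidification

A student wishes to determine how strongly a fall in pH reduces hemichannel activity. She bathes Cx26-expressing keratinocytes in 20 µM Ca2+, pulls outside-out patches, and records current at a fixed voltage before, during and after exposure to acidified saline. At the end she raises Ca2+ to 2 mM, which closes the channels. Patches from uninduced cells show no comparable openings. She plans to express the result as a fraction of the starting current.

The patches are excised, so their currents report the channels directly. A 20 µM bath is a concern when intact keratinocytes are scored by integrated fluorescence after calcium is restored, because it can remove the delayed cellular wave that dominates that score. No such wave contributes to a patch current, and the student can proceed as planned. She should subtract the closed-channel leak, average the current in each condition, and divide the acidified value by the initial one. Recovery on washout helps distinguish inhibition from rundown.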